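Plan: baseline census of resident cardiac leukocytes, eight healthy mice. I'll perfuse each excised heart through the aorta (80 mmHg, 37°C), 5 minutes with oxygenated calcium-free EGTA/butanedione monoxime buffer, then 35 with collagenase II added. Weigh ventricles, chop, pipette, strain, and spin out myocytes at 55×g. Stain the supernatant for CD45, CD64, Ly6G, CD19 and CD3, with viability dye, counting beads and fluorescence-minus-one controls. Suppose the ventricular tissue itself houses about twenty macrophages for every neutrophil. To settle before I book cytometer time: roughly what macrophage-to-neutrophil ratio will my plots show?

The main thing that could skew the ratio is trapped blood, which would add neutrophils but no macrophages. However, forty minutes of coronary perfusion at a few millilitres per minute exchanges the vascular volume hundreds of times, so circulating cells should be gone before I chop. That long digestion also loosens the matrix enough to release embedded macrophages, and a brief 55×g spin drops the huge myocytes while leaving most leukocytes of both types suspended. CD64 and Ly6G should still resolve the two populations well. Neutrophils will be the sparse gate, so I'll acquire a few hundred per heart. My plots should show roughly twenty macrophages for every neutrophil.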